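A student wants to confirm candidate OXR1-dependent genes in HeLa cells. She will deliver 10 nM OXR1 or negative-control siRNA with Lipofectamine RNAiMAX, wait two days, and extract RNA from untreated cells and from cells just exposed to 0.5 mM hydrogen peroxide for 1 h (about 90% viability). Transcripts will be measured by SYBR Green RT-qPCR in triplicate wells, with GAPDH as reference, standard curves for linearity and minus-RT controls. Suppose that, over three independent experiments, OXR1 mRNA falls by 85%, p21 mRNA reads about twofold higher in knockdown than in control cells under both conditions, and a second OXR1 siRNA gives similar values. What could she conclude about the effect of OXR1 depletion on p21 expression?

My first question is whether the p21 rise follows from losing OXR1 or from the siRNA treatment itself, since p21 responds to many stresses and off-target effects. The negative control shares the lipid and RNA exposure, 10 nM is a modest dose, and a second OXR1 sequence gives the same result. Two different sequences would need to produce similar off-target effects on p21, which I find much less likely than an effect of their shared target.

Next I wonder about GAPDH, because halving the reference would look exactly like doubling p21. Peroxide does inactivate the GAPDH enzyme, but she is measuring its abundant, fairly long-lived mRNA, which is unlikely to change much in an hour with 90% of cells viable. The difference is also present without peroxide. OXR1 depletion itself would therefore have to halve GAPDH mRNA with both siRNAs. I see no particular reason to expect that, and it would show in her existing data as a delay of about one cycle at equal RNA input.

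I also need to separate the knockdown effect from the peroxide response. A twofold difference under both conditions means that the elevation is already there at baseline and persists after treatment. Peroxide might raise p21 in both groups, but these ratios give no sign that OXR1 depletion changes its fold induction.

I think she can conclude that depleting OXR1 raises steady-state p21 mRNA about twofold in HeLa cells, both untreated and immediately after this peroxide exposure. That confirms p21 as an OXR1-responsive transcript and suggests that OXR1 normally keeps its level down, directly or indirectly. Whether this reflects transcription or mRNA stability, and whether p21 protein or the cell cycle changes, would need separate measurements.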